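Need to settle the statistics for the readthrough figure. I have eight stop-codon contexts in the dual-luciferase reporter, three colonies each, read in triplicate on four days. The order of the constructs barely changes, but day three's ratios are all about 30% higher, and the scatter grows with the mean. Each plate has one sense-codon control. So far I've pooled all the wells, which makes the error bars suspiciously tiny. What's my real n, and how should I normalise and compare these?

Your biological replicates are colonies, so you have 12 per context if you picked fresh ones daily, or three measured repeatedly if you reused them. Either way, analyse log ratios with day as a block.

1. Subtract background, calculate each well's downstream/upstream luciferase ratio and take logs, which handles the scatter growing with the mean.
2. Average the triplicates, then subtract the plate's sense-control log ratio.
3. With fresh colonies, average them within each day and fit context plus day to the 32 means, reporting four independent experiments with three colonies each. With reused colonies, keep the colony-by-day values and fit context and day, with random effects for colony and context-by-day.
4. Use Tukey's test for all pairs, or Dunnett's against one prespecified reference. Back-transform to fold differences with 95% confidence intervals.
5. Plot percent readthrough on a log axis, showing the four daily values coloured by day and their geometric mean.

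Keep day three, since a shared 30% rise is exactly what the day term absorbs. If its sense control rose too, normalisation will remove the shift from the figure.

Noise in a single control shifts the whole plate's percentages but cancels in within-plate comparisons. Next time, put every context and three independent sense-control cultures on each plate.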